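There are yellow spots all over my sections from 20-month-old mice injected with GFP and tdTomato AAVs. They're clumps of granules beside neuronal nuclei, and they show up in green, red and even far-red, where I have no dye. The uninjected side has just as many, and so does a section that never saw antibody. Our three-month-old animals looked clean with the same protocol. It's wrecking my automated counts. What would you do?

That's almost certainly lipofuscin, which accumulates in aging neurons and fluoresces across channels. I'd quench it, testing spare sections first.

- Try TrueBlack, diluted to 1x in 70% ethanol, for about 30 seconds after immunostaining. Rinse in PBS, avoid detergent afterward and use aqueous mountant.
- Sudan Black B, at 0.1% in 70% ethanol, filtered and applied for 10 to 20 minutes, is cheaper but adds far-red background.
- Either can dim your reporters, so boost them with anti-GFP and anti-RFP beforehand if needed.

For existing images, threshold the empty far-red channel and exclude those pixels before counting. Don't discard whole cells, since labeled neurons contain lipofuscin too. Set thresholds on the uninjected side, check against a few hand counts and process both ages identically.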